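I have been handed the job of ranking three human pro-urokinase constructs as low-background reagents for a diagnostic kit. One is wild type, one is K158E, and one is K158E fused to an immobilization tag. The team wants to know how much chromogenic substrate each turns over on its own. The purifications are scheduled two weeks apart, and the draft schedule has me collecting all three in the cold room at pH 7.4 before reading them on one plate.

That schedule would confound construct with age. Traces of active urokinase make more of themselves in the cold, and I cannot exempt the mutants. Glutamate at 158 stops plasmin, yet apparently still lets urokinase cut there. My oldest sample could read severalfold high just from waiting.

So each preparation goes straight from dialysis into PBS with 10 mM benzamidine. When I am ready to read a plate, I will concentrate a portion, strip out the inhibitor on a size exclusion column, and start the reactions at once. Carryover would make a construct look falsely quiet, and saved fractions could resume activating, so I need a clean separation and will keep no leftovers.

I will divide each blank-corrected rate by that of equimolar two-chain enzyme. Anything indistinguishable from the blank gets only an upper bound. I also want gels with and without reductant, since activated molecules travel through the column with the precursor.

The case for mutant self-activation is modest, and I do not know that benzamidine holds for a month. I will measure each construct fresh, repeat weekly, and remake any that drifts upward beyond replicate scatter.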